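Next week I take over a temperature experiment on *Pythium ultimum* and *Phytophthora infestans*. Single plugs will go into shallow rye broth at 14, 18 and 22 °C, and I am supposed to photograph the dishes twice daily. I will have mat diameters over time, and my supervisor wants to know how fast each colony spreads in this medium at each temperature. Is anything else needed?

Such mats use up the broth's free amino acids before filling the dish, which matters when someone treats them as well-fed tissue in a metabolic or expression comparison. My question, though, is about expansion itself, so colony size is exactly the right readout and I need no broth assay. I'll average two perpendicular diameters per photograph, halve that, and fit radius against time over the steady stretch before the mat meets the wall. Then I'll compare slopes across temperatures using replicate dishes, just as planned.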